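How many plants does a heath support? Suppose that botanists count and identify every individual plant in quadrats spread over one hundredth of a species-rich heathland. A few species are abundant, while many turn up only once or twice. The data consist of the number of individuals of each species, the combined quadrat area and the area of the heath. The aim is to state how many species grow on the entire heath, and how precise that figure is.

Avoid Fisher's variance here. It plateaus at α ln 2 and ignores the fraction sampled, making this standard error three to five times too small.

From s species and n individuals in area a, solve s = α ln(1 + n/α) and set ω = aα/n. For total area A, richness is S = α ln(1 + A/ω). Writing U = S − s, x = a/(a + ω) and X = A/(A + ω), calculate

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Report S ± 1.96√Var(S), conditional on logseries abundances holding across the heath.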